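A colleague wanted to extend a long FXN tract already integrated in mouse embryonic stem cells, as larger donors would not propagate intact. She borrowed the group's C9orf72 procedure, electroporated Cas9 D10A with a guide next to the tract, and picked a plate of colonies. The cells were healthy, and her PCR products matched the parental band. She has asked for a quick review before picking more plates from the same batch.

She should change the enzyme before picking more. Nicking promotes expansion at C9orf72, but that behavior cannot be assumed for another motif, and at FXN it may produce none. The better starting point is wild-type Cas9. Although cutting often shortens C9orf72 repeats, FXN tracts mostly survive at their original length, and roughly 3% of clones grow by about 100–240 units.

For the repeat attempt, she should confirm that her guide cuts unique DNA around 15 bp from the tract, complex 230 pmol of it with 120 pmol nuclease, and electroporate two million cells. After two days on feeders, the cells move to gelatin, and she picks 200–300 colonies on day ten. PCR should include the parent and untreated subclones, with failed reactions left unscored. Candidates need long-read confirmation, including both flanks, and cut siblings of unchanged length will control for the expected small indels.

Her plate does not prove that nicks never work. The evidence is sparse and inconsistent across labs, so she should check by running a small nickase arm alongside the nuclease.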